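## Control IgM can make stimulation look larger

In cultured rodent microglia, an isotype-control IgM can push the 24-hour signal from myelin labelled with a pH-sensitive dye below vehicle. Expect a partial loss of basal signal. Comparing your antibody only with that control then exaggerates stimulation and can make an antibody that leaves uptake unchanged look active. Judge increased uptake against vehicle, and use the isotype separately to judge specificity.

The control may trigger inhibitory receptor signalling, although a preservative or contaminant is also possible. The dimmer signal could reflect either less ingestion or less delivery to acidic compartments. You need the vehicle comparison whatever the cause.

## Set up both comparisons

Put vehicle, test antibody and isotype on every plate, all with cells and myelin. Match buffers and antibody doses, such as 20 and 80 µg/mL. Keep complement available, for example with 0.5% serum that has not been heat-inactivated. One workable readout is the area under the curve from images taken every two hours for 24 hours.

For background-subtracted signals from test antibody (T), control IgM (C) and vehicle (V), T/C = (T/V)/(C/V). If your control lowered the signal by 30%, an antibody with no effect would appear to raise it about 1.4-fold.

Calculate all three ratios within each of at least three independent experiments, and estimate confidence intervals from their logarithms. An interval above 1 for T/V supports stimulation, and specificity requires the same for T/C.

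If you are relying on earlier isotype-only results, check C/V with your own cells, cargo, dose and duration in three independent experiments. If it departs from 1, first try exchanging the control into preservative-free buffer, then a second nonbinding IgM, though neither is certain to remove suppression.

## How far this holds

Suppression occurs with one product, ChromPure Human IgM, in mouse BV-2 cells and primary rat microglia given pHrodo-labelled rat myelin in low serum. Check other IgM products and IgG controls before assuming they are inert.

In that mouse line, with HEK293 cell membranes as cargo, expect the control to match vehicle. Wherever C/V is near 1, the usual isotype comparison still gives about the right answer.

In two-hour lysates of the mouse line assayed for the myelin protein CNPase, expect the control to match or exceed vehicle. This is not a like-for-like comparison with 24-hour fluorescence, because readout, myelin labelling or plate format could explain the difference, as could timing.

## What to do by default

Include vehicle and isotype for every readout and duration. Report all three ratios, and claim increased uptake only when your antibody exceeds vehicle.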